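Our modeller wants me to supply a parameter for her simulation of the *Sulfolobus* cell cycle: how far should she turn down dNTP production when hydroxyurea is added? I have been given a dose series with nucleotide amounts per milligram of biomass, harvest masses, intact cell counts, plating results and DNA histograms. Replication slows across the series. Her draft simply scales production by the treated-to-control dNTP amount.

I cannot read a production rate straight from a pool. The balance is d[dNTP]/dt = synthesis − incorporation − other losses. Hydroxyurea may spare this organism's class II ribonucleotide reductase, in which case slower incorporation should enlarge the pools until feedback or breakdown catches up.

My biggest worry is the biomass denominator. Dead cells still weigh something after their nucleotides have gone, so her draft could turn cell death into enzyme inhibition.

First, I will line up plating results and DNA histograms by dose and time, giving most weight to the mildest condition that slows replication. I will flag any early S phase buildup, since it could shift the averages.

Second, I will confirm that all four dNTPs and all four NTPs were measured. Any repeats will need about 3 × 10¹⁰ cells apiece, filtered into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂.

Third, I will test whether total NTPs follow intact cell number. If so, each fold change is the treated dNTP/total NTP ratio divided by the control ratio. If not, I will use amounts per intact cell, since an NTP rise would fake depletion and a fall would exaggerate accumulation. She gets the absolute values too.

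Fourth, I will assess the whole pattern. Relative to NTPs, dATP, dGTP and dTTP might double or triple while dCTP drops by as much as half. That would favour a model with reduced incorporation and continuing synthesis. Low dCTP alone would not justify cutting all production, but several strongly depleted pools would support testing a supply cut.

Finally, I will label the choice provisional. Those sizes rest on little evidence, reduced consumption has not been directly demonstrated, and other groups' results are mixed. We should check the pattern in fresh cultures before fixing any parameter.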